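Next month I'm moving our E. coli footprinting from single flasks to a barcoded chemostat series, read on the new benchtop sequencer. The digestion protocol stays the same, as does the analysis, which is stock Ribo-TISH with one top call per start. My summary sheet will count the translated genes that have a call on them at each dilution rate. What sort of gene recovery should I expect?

I should expect a flattering count. This pipeline often calls short fragments inside E. coli genes, and my sheet would credit those genes as recovered. So would matching stops, which in-frame fragments share.

I need a single call on the right strand, with call and gene each covering at least 70% of the other. Sensitivity could then be around a tenth of its value at 1% overlap. I'll calculate both, look for truncated calls in genes passing only at 1%, and enter the 70% value for each dilution rate.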